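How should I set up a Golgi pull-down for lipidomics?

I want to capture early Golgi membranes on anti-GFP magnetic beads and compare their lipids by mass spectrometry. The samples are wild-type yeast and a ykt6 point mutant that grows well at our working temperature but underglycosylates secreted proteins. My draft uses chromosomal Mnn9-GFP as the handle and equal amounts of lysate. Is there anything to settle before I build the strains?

Settle the handle first, because it determines which membranes reach the spectrometer. Mnn9 needs retrograde traffic to remain in the Golgi. If your SNARE mutation depletes it there, the beads may collect fewer or different membranes, which you would read as altered Golgi lipids. Equal input and a smaller epitope cannot correct that. You might also fail to get the strain, since tagging a mannosyltransferase subunit can burden already poor glycosylation even in cells that grow well.

Drop Mnn9, along with Anp1 and their substrate supplier Vrg4. Look for an unrelated Golgi membrane protein, ideally one already tagged in your mutant. Failing that, try Yol107w-3×EGFP, which works for Golgi purification in ecm9Δ, where Ykt6 prenylation is impaired. Whether that carries over to your allele is unknown.

Build both strains together, tagging SEC7 separately as a transformation control, and abandon a handle that alone fails only in the mutant. Make sure the tag faces the cytosol. Verify overlap with Anp1 in wild type before calling the material early Golgi, compare total and punctate fluorescence across strains, and include a mutant restored to wild-type YKT6.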